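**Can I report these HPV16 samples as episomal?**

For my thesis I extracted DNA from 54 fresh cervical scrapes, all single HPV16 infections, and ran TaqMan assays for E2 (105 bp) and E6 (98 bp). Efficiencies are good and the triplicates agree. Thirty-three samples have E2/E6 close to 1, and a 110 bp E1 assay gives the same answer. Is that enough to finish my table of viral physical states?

For now, write "no disruption detected at the tested sites." You have inspected about 200 bases, and breaks elsewhere cannot lower either signal. E2 alone misses around one integration in four, and another short site leaves most of the genome unwatched.

Retest with five 1–2 kb amplicons laid end to end from E1 through L2 and L1. Give each a longer extension and its own standard curve, and normalize to a similarly long E6/E7 product. If even one ratio is 0.9 or lower, and below your intact controls, call it mixed, or integrated if under 0.1.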